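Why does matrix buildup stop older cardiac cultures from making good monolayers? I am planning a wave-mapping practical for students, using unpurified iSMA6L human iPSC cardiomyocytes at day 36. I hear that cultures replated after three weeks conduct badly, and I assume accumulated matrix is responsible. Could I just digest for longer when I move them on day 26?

Matrix might contribute by making older cultures break into clumps, but the cardiomyocytes could instead be losing their capacity to build connected pathways. Longer digestion is therefore a gamble.

The effect itself is clear in m34Sk3, though less well documented in your line. Unpurified cultures replated on day 21 or later form clusters and conduct slowly and irregularly, despite ten days of recovery. Those replated by day 18, or never dissociated, conduct uniformly. For your practical, seed the students' dishes on day 16 and maintain them there until day 36.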